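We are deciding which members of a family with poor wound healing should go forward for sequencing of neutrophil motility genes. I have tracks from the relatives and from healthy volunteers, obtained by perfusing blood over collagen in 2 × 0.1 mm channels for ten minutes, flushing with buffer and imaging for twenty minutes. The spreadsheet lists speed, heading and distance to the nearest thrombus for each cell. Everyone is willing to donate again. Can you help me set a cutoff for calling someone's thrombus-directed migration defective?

Collect new recordings before choosing a cutoff. After a flush, healthy neutrophils slow down and no longer prefer to move upstream, so your present reference group may be indistinguishable from affected people. The likely cause is that attractant plumes fade when thrombi stop receiving platelets. No threshold can recover behavior that was absent during imaging.

1. Coat the channels with fibrillar collagen at 0.2 mg/mL.
2. Ask about medication. Aspirin or platelet integrin blockers can abolish upstream bias while leaving speed intact.
3. Draw blood into hirudin and run it within three hours. Put 1 µM DiOC6 and 2 µg/mL Hoechst directly into the sample.
4. Set wall shear γ to 100 s⁻¹. For width w and height h, Q = γwh²/6, which here is 20 µL/min. Load 0.6 mL plus dead volume.
5. Grow thrombi for ten minutes, then image for twenty with whole blood still entering at the same rate. Everything else depends on this step.
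6. Segment the thrombi throughout the movie, and separate rolling from crawling using the tracks and speed distributions.
7. Calculate crawling speed, each step's angle to the flow, and the distance from cell center to the nearest current thrombus edge.
8. For each person, compare those distances with equally many random tracks, matched in length and speed and started at random positions in the same field.
9. Verify that volunteers show upstream bias and closer proximity than chance. If they do not, examine blood flow, shear and thrombus growth.
10. Run separate flushed or stopped channels as negative controls. The size of the washout effect is poorly established, so this also measures it on your equipment.

Only then define a healthy range for direction and proximity. Individual cells often wander, and you should expect an occasional healthy person to lack significant proximity, so repeat any abnormal result on a fresh draw. Check that person's thrombus growth too, because a platelet problem could send you after the wrong genes.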